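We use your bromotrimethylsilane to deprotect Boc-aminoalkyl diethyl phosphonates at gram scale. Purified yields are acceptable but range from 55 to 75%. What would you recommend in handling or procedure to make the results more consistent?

The likeliest sources of variation are moisture, incomplete ester cleavage and losses of a very water-soluble product. Quantitative phosphorus NMR on the crude will tell you whether the yield is lost in the reaction or the isolation.

1. Dry the substrate by co-evaporation with toluene, and use anhydrous dichloromethane or acetonitrile at about 0.2 M under nitrogen.
2. Keep the TMSBr tightly sealed under inert gas, and let it reach room temperature before opening. Smaller bottles limit repeated exposure to moisture.
3. Add 6 to 8 equivalents at 0 °C in the hood, then stir at room temperature for 16 to 24 hours.
4. Check a quenched aliquot by NMR and LC-MS. A species 28 mass units heavier may be monoester (CH2 near 3.9 ppm) or N-ethyl amine formed from the released ethyl bromide (near 3.2 ppm). Only for monoester, add 2 more equivalents and warm to 35 °C.
5. Evaporate excess reagent before quenching to limit HBr formation, then add aqueous methanol with cooling and stir for an hour or two. If Boc survives, finish with HCl in dioxane.
6. Skip extractive workup. Concentrate, dissolve in a fixed volume of ethanol per gram, and precipitate the zwitterion with propylene oxide, a volatile carcinogen that needs careful handling. Use Dowex 50 with dilute ammonia elution for products that stay soluble.

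If you find N-ethylation, include 3-mercaptopropyl silica and triethylamine from the start to trap ethyl bromide, then filter and desalt. Try 3 to 4 equivalents each of thiol and base in acetonitrile on a small portion, since results may vary with substrate.

Dry to constant weight and compare yields in the same salt form. Check the mother liquors too, as they often hold a second crop.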